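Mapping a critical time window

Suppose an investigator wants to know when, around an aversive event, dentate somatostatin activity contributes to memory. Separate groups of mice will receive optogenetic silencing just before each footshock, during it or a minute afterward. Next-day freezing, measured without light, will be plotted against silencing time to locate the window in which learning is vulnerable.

Such a curve can miss an effect of timing, even when it is flat. When silencing is repeated in the training context, mice freeze far more if it originally coincided with shock than if it followed a minute later. Laser-off freezing therefore gives an incomplete account of storage. Outcomes depend on the laboratory and need local confirmation.

Test every timing group with light off, on and off, in both trained and novel contexts, balancing their order. Include fluorophore-only and shocked-without-light opsin controls. Plot the reversible rise beside ordinary recall, and define the window from both curves.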